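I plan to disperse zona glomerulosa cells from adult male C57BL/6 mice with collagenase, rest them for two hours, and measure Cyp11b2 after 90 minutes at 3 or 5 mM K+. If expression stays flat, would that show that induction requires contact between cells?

Best answer: You are reading an absence as something your manipulation took away. That works only if the starting material had the response, and excised tissue can lack one that its donor had in life.

Your starting material is male adrenal. Even undispersed, it appears not to induce Cyp11b2 with this stimulus, whereas female fragments roughly double it. The male evidence is thin, the cause is unknown, and dispersed cells might differ. But you risk crediting lost contacts for a failure that was there before the collagenase.

Use females, and run perifused fragments beside the dispersed cells, each at both potassium levels. Include the customary overnight potassium-deficient feed, whose necessity remains untested. The fragments should shift by about one cycle. Only if they do, and the cells don't, is it worth asking whether lost contact or enzyme damage is responsible.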